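A genome analyst sequencing bacteria among mammalian cells would naturally assume that reads failing to match the host are bacterial. Yet repetitive host DNA lands in that remainder too, exaggerating bacterial coverage and sometimes assembling into plasmids that do not exist.

A chemist may similarly count all the iron in a fluid as magnetic nanoparticles. After warm citric acid treatment, much of it can be dissolved or in fragments that barely heat in an alternating field. Both have named a mixed total after one ingredient.

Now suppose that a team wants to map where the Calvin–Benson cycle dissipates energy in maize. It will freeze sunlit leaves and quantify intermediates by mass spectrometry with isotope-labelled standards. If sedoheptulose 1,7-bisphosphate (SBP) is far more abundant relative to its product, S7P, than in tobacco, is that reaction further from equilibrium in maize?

The SBP peak, like the leftover reads or total iron, can include more than the ingredient of interest. Most of maize's measured SBP stays unlabelled when leaves fix ¹³CO₂, implying a ratio inflated roughly sixfold. The species difference could be illusory.

Unlike host repeats, this surplus is unidentified. It may be SBP outside the cycle or another compound that the instrument confuses with it, and standards reveal neither. The team must therefore distinguish it by behaviour, following ¹³CO₂ labelling for an hour in each species. Multiplying SBP and S7P by their respective fractions carrying any label at the plateau should approximate the active pools. Both ratios belong in the report, and the energetic claim should stand only if it survives correction.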